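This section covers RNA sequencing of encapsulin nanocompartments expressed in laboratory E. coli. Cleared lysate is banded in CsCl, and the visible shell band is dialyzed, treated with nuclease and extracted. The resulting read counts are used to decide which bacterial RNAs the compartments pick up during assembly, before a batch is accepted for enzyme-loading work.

1. Purify equal numbers of expressing and empty-vector cells in parallel, ideally three times, because cellular RNA can survive purification without shells.
2. Collect the control at the shell band's position, even if it looks clear, because background changes with density.
3. Digest and sequence both identically, so that handling cannot explain differences.
4. Compare counts in edgeR, initially requiring eightfold enrichment and adjusted p below 0.01, because abundance alone does not indicate packaging.
5. Label the remainder, including unenriched rRNA, indistinguishable from background, because this comparison cannot exclude random capture.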